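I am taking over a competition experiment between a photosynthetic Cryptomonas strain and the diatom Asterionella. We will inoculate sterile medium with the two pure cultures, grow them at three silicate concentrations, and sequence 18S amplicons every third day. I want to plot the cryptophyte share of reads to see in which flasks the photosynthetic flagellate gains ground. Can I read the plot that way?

The usual approach treats reads named Cryptomonas as algae, although a name doesn't demonstrate a plastid. That matters in spring reservoir water, where cells without visible plastids can bind a cryptophyte probe in great numbers and might add to the reads even after known heterotrophic lineages are removed.

My flasks, however, will contain exactly one cryptophyte, and it photosynthesizes. Every genuine cryptophyte read belongs to that strain, so scoring plastids would add nothing to its identification. I'll plot its read share as planned and compare the trends across silicate treatments.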